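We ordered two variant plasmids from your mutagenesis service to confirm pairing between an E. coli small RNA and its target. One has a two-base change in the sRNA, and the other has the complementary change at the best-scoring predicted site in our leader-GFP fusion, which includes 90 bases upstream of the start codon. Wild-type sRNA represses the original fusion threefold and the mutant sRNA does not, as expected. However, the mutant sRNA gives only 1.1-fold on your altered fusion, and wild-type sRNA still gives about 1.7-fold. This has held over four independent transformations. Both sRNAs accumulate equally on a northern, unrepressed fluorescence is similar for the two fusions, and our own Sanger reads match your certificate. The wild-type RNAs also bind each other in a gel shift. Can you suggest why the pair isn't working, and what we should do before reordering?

We would first look for a second site pairing with the same sRNA bases. The sRNA mutation would break both duplexes while the altered fusion repairs only one, and the untouched site could explain the remaining 1.7-fold repression. How often this happens is unknown, and a wrong site or register also fits. Your controls make a construct or abundance problem unlikely, but the gel shift does not locate the contact.

Before reordering, we suggest the following:

1. Mask the top site and rerun IntaRNA with suboptimal hits over the whole transcribed fusion, including the GFP junction. Also look by eye for sites that use the two mutated sRNA bases, keeping short matches and G-U pairs.
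2. Check the designed pair. The site could be right but the new duplex weaker, with G-U wobbles preserving wild-type binding, or either mutation could bury the pairing region in a hairpin.
3. Repeat your gel shift as a titration with all four combinations. Poor binding by the compensated pair points to site choice or duplex design, whereas good binding suggests an unrepaired second site, or an accessibility or Hfq problem in cells.
4. Map the contact by lead(II) or RNase T1 footprinting. More simply, compete the gel shift with antisense DNA oligos covering each candidate site.

If another site emerges, keep your mutant sRNA and order two fusions, compensated at the new site alone and at both. Test all four fusions with empty vector and each sRNA. If only the combined fusion switches to the mutant sRNA, both sites contribute. If only the original site holds, order a pair swapping two or three central G-C pairs. Either way, spare the Shine-Dalgarno sequence and start codon.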